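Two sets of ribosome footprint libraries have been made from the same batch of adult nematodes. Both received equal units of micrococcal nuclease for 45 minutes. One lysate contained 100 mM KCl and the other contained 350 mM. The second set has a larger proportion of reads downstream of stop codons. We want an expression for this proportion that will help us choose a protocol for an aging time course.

The telling detail is that enzyme units were matched but salt was not, so the extent of digestion may differ.

As a simple model, let U and C be the initial numbers of protected 3′UTR and coding fragments, ignoring 5′UTRs. After effective digestion D, the survivors number U·exp(−aD) and C·exp(−bD). The 3′UTR share is then

f = 1 / [1 + (C/U)·exp((a − b)D)].

Because 3′UTR fragments are more easily digested, a exceeds b, and f falls as D grows. A salt wash would shrink U and lower f. These fragments tolerate 350 mM salt, however, so U stays roughly constant. If salt slows the nuclease, which is plausible but unproven, D shrinks and f rises.

It follows that mild digestion at 350 mM retains the signal, while 100 mM or heavier digestion reduces it. Laboratories disagree about the salt effect, so test the model. Titrate nuclease on split lysate at both concentrations, and match digestion by gradient profiles, footprint lengths and 18S rRNA share. If the gap in f closes, enzyme activity is the likely cause. Then fix salt, dose and time for all ages.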